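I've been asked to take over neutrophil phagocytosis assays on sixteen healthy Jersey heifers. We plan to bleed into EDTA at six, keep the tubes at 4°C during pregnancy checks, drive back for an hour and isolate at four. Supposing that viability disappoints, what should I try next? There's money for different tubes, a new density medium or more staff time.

Before blaming reagents, I notice ten hours in which nothing stops the sample's own biology. Material left like that loses its original form. Worm RNA can fragment during slow, warm lysis, probably because nucleases are still working, although the yield looks fine. My equivalent is neutrophils entering apoptosis in the tube. I could recover plenty, find many dying, and wrongly condemn the gradient.

I'll spend the money on a driver. Refrigerated cattle neutrophils don't last a working day, and acid citrate dextrose buys no extra time. Isolation must start by nine, three hours after the first bleed, so the tubes should leave by half past seven. I'll check annexin V/propidium iodide staining against paired tubes processed immediately, looking for about 90% double-negative neutrophils in both.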